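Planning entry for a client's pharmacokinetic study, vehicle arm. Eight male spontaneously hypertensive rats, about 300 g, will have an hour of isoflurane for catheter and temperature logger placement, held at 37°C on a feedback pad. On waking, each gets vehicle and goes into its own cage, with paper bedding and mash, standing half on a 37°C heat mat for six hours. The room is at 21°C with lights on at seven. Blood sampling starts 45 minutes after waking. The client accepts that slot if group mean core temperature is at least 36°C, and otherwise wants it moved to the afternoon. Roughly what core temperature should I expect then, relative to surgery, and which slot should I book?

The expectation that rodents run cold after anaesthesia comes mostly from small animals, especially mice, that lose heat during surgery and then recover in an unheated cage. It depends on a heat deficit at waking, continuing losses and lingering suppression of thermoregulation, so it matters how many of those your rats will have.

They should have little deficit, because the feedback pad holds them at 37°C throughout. That doesn't establish that they will stay warm, because the other two causes can act without any starting deficit. Could an awake rat still lose heat faster than it replaces it? It could if its defences recover more slowly than its consciousness. Body size and rapid clearance might suggest otherwise, and only experimental measurement of isoflurane recovery, so far sparse, supplies an answer: even adult rats kept warm during surgery can drop a couple of degrees within the hour in an unheated cage.

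What remains is continuing heat loss, and your set-up deals with it. Each rat goes straight into a bedded cage with one half over a 37°C mat, which stays on for six hours. It needs to generate much less heat there, and the cool half protects against overheating. With that support, temperature tends to remain near normal. Any warming from handling is too uncertain to add to the estimate, and your loggers will record it anyway.

Book the slot 45 minutes after waking. Expect a group mean near 37°C, little changed from surgery, with only a small risk of falling short of the client's 36°C.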